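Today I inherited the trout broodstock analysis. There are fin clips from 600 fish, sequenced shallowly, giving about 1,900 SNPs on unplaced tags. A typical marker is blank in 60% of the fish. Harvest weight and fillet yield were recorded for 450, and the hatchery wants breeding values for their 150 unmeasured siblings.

What worries me is the blanks. Averages would drag every fish toward the population center and blur the kinship I need. A masking test will probably give any imputer a dismal R², but weak clues can add up over many markers. Heavy missingness is where I should expect both the poorest recovery and the most to gain, so the traits must decide.

I'll retain markers up to about 70% blank and process all 600 fish without phenotypes. Starting from means, I'll go from the fullest marker to the emptiest, fitting a 100-tree random forest regression on the other markers and filling gaps with fractional predictions. After each pass I'll calculate sum((new − old)²)/sum(new²). At its first increase I'll take the preceding matrix, with ten passes as my ceiling.

Then comes the real test: forests against means in GBLUP, on the same repeated folds, scored by correlation with held-out records for each trait and within strains. Support for this comes from crops, so I'll adopt forests for trout only if they win.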